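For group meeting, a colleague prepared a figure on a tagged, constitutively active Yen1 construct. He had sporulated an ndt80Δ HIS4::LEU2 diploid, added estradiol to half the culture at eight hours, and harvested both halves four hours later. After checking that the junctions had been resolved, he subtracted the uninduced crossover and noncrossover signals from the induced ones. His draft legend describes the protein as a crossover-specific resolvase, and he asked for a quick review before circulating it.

The legend goes beyond the evidence, because an unbiased nuclease could produce the same figure. His subtraction assumes that background products form equally in both halves. However, ndt80Δ cells keep breaking their DNA, supplying young intermediates that normally become noncrossovers. If Yen1 cuts these, it displaces background noncrossovers while making its own, and the net gain can approach zero. That cleavage is an inference, but he can test his conclusion by removing the supply.

He should rebuild the strain with REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, retaining Gal4-ER and the GAL1-driven nuclease. This lets him end breakage after junctions have formed normally. Eliminating Sgs1 for all of meiosis is no substitute, since crossover-designated junctions would form poorly.

At around seven hours, when Zip1 staining shows complete synapsis in 80–85% of cells, he should give half the culture 1 µg/mL rapamycin and half vehicle. Breaks need about an hour to fade, which a pilot should confirm. He should then sample each half, split it between 4 µM β-estradiol and vehicle, and follow all four cultures to twelve hours.

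Junctions are read from psoralen-crosslinked XhoI digests, and products from XhoI/NgoMIV digests as percentages of lane signal. Two-dimensional gels should confirm that the species being consumed are mostly interhomolog double junctions.

Before calculating anything, he must see junctions, crossovers and noncrossovers hold steady with rapamycin alone, while noncrossovers continue rising in untreated cells. Continued accumulation with rapamycin calls for a depletion check and later induction.

The number to report comes entirely from the culture given both drugs: (final crossovers − crossovers at induction) / (final noncrossovers − noncrossovers at induction). For active Yen1, he should expect roughly one. Only a large, repeatable excess would support crossover bias, and even that would apply to accumulated junctions at this hotspot rather than to unperturbed meiosis.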